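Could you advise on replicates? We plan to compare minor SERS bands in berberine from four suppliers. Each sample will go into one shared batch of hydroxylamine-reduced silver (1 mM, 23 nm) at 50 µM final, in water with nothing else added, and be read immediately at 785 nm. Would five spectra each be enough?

Colloid variation is the usual worry, but your shared batch takes care of that. I would question the single high dose, chosen without trying a gentler one. Whatever drives a process can suppress its output when overdone, and repetition won't remove that bias. Pseudomonads given heavy ultraviolet can show little induced mutation although a low dose works well, probably because too few survive.

Your berberine also drives the aggregation that provides the enhancement. At 50 µM, minor bands could sink into the noise and make different products look identical.

In this colloid the signal peaks sharply near 1 µM, is severalfold weaker at 10-100 µM and vanishes at 0.1 µM. Add one volume of 20 µM stock to nineteen of colloid. Confirm the dose by the strongest extinction near 700 nm, since neither visible aggregation nor a monolayer estimate locates it. Then set your replicate number, allowing for 5-10% scatter between spectra.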